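# Testing whether cancer cells need to fire to grow

In electrically excitable mouse small-cell lung cancer cells, 24 hours of 1 µM tetrodotoxin (TTX) followed by washout increases liver tumour burden and can increase colony formation. Continuous block suppresses colonies, so pretreating and washing can reverse your conclusion.

One possible explanation is rebound firing, as occurs in neurons. Activity raises phospho-CREB and supports growth in these cells, and phospho-CREB can be elevated after washout. Alternatively, rested cells may simply survive replating or injection better. Either way, once a reversible blocker is removed, an assay measures the aftermath of inhibition.

The increase holds for the neuroendocrine lines AF3062C and AD984LN_fl after injection into the spleen, and for AF3062C in culture. It isn't established for human cells or other blockers. In similar systems, maintain inhibition by default.

## Procedure

1. In culture, run a colony assay with 1 µM TTX left in. For mouse lines, add it the day after seeding and grow the cells for 10 days. This takes longer than a three-day viability assay, but detects suppression that the short assay misses.
2. Include non-excitable lines, which should not respond.
3. In animals, where TTX is too toxic, a workable recipe is to express the inhibitory channel PSAM4-GlyR with luciferase in the tumour cells. Give the channel's ligand, uPSEM817 tartrate, at 0.3 mg/kg intraperitoneally, five days a week from day 3 after injection. This can slow liver tumour growth and prolong survival, but leaves seeding and two days a week undosed.
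4. Compare cells with and without the channel, each given ligand or vehicle, and verify that the ligand silences your cells.

## If you need to rely on pretreatment

First compare colonies from three identically washed arms, seeded at equal viable numbers: vehicle, 24-hour block then washout, and block maintained throughout. If washout matches or exceeds vehicle, pretreatment cannot replace sustained inhibition. If both treatments suppress equally, pretreatment may serve for that duration. If neither changes growth, confirm that the cells fire and the drug blocks firing.

## Choosing a design

Brief TTX application is sound for identifying a sodium current, because you measure during the block. Pretreating and washing is right when your question concerns transient exposure or withdrawal. If your question is whether growth requires firing, keep inhibition in place over the whole period you are testing.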